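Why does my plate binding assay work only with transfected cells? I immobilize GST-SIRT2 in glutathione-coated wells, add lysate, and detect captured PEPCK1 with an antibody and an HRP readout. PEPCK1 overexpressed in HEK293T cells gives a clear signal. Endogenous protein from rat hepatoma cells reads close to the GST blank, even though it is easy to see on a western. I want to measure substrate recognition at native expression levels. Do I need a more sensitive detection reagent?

Your hepatoma cells may be supplying PEPCK1 that has already been deacylated. An enzyme often grips its product less tightly than its substrate, whether it sits on a bead or a plate, and your western counts both forms. Overexpression may outrun cellular deacylation, so the transfected control cannot vouch for the native sample.

The important change is to block sirtuins while the cells are still alive. Once the modification is gone, adding inhibitor to the extract will not recover it.

1. Expose cultures to 10 mM nicotinamide for 24 hours, with sister cultures receiving vehicle. Tune dose and duration against viability, PEPCK1 level and acylation.
2. Extract both sets for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate and 1 mM PMSF, plus protease inhibitors. Clear for 10 minutes at 14,000 × g.
3. Load a dilution series of each extract into SIRT2 wells and GST wells. Bind overnight at 4°C with no added NAD⁺, wash five times with extraction buffer, and continue with your normal antibody detection.
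4. Within the linear range, subtract the matching GST blank and divide by that extract's PEPCK1 input. This prevents a change in expression from passing as a change in binding. If deacylation was the obstacle, the treated sample should score higher.
5. Lyse parallel dishes with 10 mM nicotinamide and 1 µM trichostatin A, immunoprecipitate PEPCK1, and probe for several acyl-lysines. An acetyl blot alone could miss a rise in propionylation. These inhibitors protect the marks, but whether they help during binding is untested.

The approach rests on qualitative evidence from a different sirtuin and prey, so your vehicle comparison matters. Nicotinamide also inhibits other sirtuins, and only a direct deacylation assay will show which mark SIRT2 removes.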